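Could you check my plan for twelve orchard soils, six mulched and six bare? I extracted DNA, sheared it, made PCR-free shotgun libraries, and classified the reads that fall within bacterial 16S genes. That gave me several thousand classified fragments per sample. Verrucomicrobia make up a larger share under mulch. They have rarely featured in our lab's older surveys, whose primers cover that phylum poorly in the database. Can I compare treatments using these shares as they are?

The usual approach is to treat read share as gene share, and its flaw is that 16S amplification can distort that share in either direction. Templates compete, so even a phylum with poor predicted primer coverage comes out inflated if it amplifies better than the community average. With amplicons, I would look for both excesses and deficits against group-specific qPCR on the same extracts.

Your libraries, however, were made from sheared DNA without PCR. No 16S primer selected these fragments, so the coverage of your lab's older pair has no bearing on them. Go ahead with the ordinary analysis.

For each soil, divide the Verrucomicrobia fragments by all bacterial 16S fragments, counting each read pair once and excluding organelles. Use the same database and filters throughout. Compare the six mulched values with the six bare values, allowing for any blocking in the orchard, and give the difference with a confidence interval. Report it as a share of extracted 16S genes, since gene copy number and ease of lysis vary among bacteria.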